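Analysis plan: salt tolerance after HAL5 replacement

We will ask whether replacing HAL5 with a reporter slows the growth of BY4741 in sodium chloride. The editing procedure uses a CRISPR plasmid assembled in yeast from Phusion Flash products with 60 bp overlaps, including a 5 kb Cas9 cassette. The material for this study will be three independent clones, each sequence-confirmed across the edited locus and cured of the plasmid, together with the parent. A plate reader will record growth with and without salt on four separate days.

The growth data will be analyzed as an ordinary comparison between strains. Poor assembly of a Phusion-made Cas9 fragment matters when the aim is to obtain or count edited colonies, because cells can survive selection with an incomplete plasmid and remain unedited. Every clone entering this study has its edit confirmed by sequencing. The share of its neighbors that were edited has no bearing on its growth, so no fragment testing or rebuilding is needed.

For each well, we will subtract the medium blank and estimate growth rate as the slope of the natural logarithm of optical density against time during exponential growth. Technical replicates will be averaged within each strain, condition and day. Salt tolerance will be the rate with salt divided by the rate without it.

Each clone will be compared with the parent grown on the same day, and we will report its mean difference with a 95% confidence interval. A consistent reduction across the three clones will be taken as evidence that the replacement lowers salt tolerance.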